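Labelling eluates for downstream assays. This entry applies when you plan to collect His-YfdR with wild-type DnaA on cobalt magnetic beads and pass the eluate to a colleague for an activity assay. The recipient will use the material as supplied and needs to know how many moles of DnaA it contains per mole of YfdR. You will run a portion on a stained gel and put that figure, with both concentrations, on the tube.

Divide recovered DnaA by recovered YfdR in the ordinary way. That calculation misleads when the purpose is to compare binding by DnaA variants, because wild type increases the YfdR recovered on cobalt beads and F46A does not, which narrows the apparent gap between them. Here the recipient wants the composition of one tube. Any additional YfdR is really in that tube, however it came to be retained, and belongs in the figure.

1. Remove the eluate from the beads, mix it and note its volume. The portion you analyse must represent the material you hand over.

2. Load two different measured volumes. This improves the chance that each protein gives a band within the stain's linear range.

3. Run known amounts of purified DnaA and His-YfdR on the same gel. The proteins differ in size and dye uptake, so raw intensities do not give a molar ratio.

4. Read each band from its own standard curve in pmol, and divide by the microlitres of eluate loaded. This gives the concentration, since 1 pmol per microlitre is 1 micromolar.

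5. Count all the DnaA, with no deduction for sticking to bare beads. The next assay receives every molecule in the eluate, regardless of how it got there.

6. Divide the DnaA concentration by the YfdR concentration. If, for example, 5 microlitres held 1 pmol of DnaA and 2 pmol of YfdR, the concentrations would be 0.2 and 0.4 micromolar, and the ratio would be 0.5.

7. Describe the number as "mol DnaA per mol YfdR in eluate", since it counts free and complexed protein together.

8. Measure each new batch, because yields vary between preparations. Write the ratio and both concentrations on the label, and hand the tube over.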